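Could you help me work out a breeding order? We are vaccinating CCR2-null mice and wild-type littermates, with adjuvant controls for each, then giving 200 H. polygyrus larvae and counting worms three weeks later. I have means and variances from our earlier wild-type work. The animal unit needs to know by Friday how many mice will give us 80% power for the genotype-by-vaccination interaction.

Power the difference between the two vaccinated groups instead. Unvaccinated knockouts may die with gut bleeding as larvae emerge on days 7–9, leaving your interaction inestimable, whereas vaccinated knockouts can survive and expel their worms. Keep wild-type adjuvant controls to prove the challenge took.

The risk is poorly quantified, so pilot a few unvaccinated knockouts before finalising numbers, with humane endpoints and close observation on days 6–10. If any succumb, budget for sampling that group and matched comparators on days 5–6 to assess larval establishment. Record survival throughout and report it with the counts.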